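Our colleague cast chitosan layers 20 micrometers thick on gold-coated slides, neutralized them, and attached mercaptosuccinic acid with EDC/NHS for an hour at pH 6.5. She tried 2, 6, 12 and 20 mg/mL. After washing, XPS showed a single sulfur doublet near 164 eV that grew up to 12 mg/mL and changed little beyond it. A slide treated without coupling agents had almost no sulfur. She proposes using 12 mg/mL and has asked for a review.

Her choice is sound. Sulfur can be a misleading guide when chitosan is an adsorbed layer only 10–20 nm thick on gold. In that setting, excess thiol appears to replace the polymer at the metal, and XPS counts the gold-bound molecules along with the grafted ones. The concentration then has to be chosen by film integrity before loading is considered.

These layers are 20 micrometers thick, at least a thousand times more. XPS samples roughly the outer 10 nm, so the gold interface lies far beyond its reach and contributes nothing to her sulfur signal. Losing a few nanometers would neither expose the metal nor meaningfully change the coating. There is no reason to add a screen for nanometer-scale thinning.

The ordinary interpretation therefore holds. The doublet is where thiol or disulfide should be, and its near absence without coupling agents argues against simple adsorption. Surface loading levels off at 12 mg/mL, so 20 mg/mL offers no useful gain. She should prepare the next batch as proposed.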